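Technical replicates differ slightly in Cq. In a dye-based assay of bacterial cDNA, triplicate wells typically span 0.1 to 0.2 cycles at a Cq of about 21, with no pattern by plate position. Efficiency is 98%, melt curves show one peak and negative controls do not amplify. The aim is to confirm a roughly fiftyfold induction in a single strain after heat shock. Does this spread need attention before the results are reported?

No, a spread of 0.1 to 0.2 cycles is good replication and reflects ordinary pipetting and instrument variation. It corresponds to about 7 to 15% in apparent template, whereas a fiftyfold induction is a shift of about 5.7 cycles. With good efficiency, a single melt peak and clean controls, there is no reason to repeat the plate.

To report the result:

1. Average each set of triplicates, keeping all wells, and treat that mean as one measurement.
2. Normalize to reference genes that stay stable during heat shock, ideally two, since some housekeeping transcripts respond to temperature. The ΔΔCq method is suitable if their efficiencies are similar to the target's.
3. Base error bars on at least three independent cultures, because technical replicates describe only the precision of the assay.
4. Run statistics on the ΔCq values, then convert the mean difference and its confidence limits to fold change.
5. State the efficiency, melt curve result and controls, including no-RT controls, in the methods.

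The spread itself needs only one sentence, such as "Technical triplicates typically spanned 0.2 cycles or less."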